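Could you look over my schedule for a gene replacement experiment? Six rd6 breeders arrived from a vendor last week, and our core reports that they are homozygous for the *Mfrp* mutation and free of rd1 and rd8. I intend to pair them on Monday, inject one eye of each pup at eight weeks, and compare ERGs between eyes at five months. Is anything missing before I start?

Hold Monday's pairings until you have sequenced *Pde6b* exon 13 in all six for rd10 (c.1678C>T). Vendor-supplied rd6 mice can carry it, and your core's rd1 test reads exon 7, so it would pass them. Two carriers give roughly a quarter homozygous pups, whose outer nuclear layer would be gone by six weeks, before you even inject. Pair only animals showing C alone on the coding strand. Then scan the first litters by OCT at four and six weeks, since detachment or severe thinning in some pups can expose mutations you haven't tested for.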